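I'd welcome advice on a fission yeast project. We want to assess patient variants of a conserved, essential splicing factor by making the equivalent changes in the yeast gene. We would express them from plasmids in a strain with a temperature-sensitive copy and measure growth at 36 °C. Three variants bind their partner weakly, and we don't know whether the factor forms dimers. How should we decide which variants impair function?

Confirm the important calls in cells that lack the resident factor. In budding yeast, weakly binding eRF3 mutants can look worse in a temperature-sensitive host than after depletion. That might reflect competition for the partner or heat sensitivity of the mutants. The evidence is slight and results vary from lab to lab, so for your factor this is a risk to test.

Make a repressible chromosomal allele, or a deletion covered by a plasmid you can remove. Show by blot that the resident protein is absent under your assay conditions. Spot each variant in the old and new hosts at 36 °C, beside wild type, empty vector and a partly impaired variant that binds normally. Grow the new host at its normal temperature too.

Until you can exclude dimers, include variants that appear healthy, since a resident copy can hide defects in self-assembling proteins. I would try plasmid shuffling first for those.

Describe variants that recover only in cooler conditions as heat-sensitive. Keep calls on which the hosts agree, and settle disagreements at 36 °C in favor of the host lacking resident protein.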